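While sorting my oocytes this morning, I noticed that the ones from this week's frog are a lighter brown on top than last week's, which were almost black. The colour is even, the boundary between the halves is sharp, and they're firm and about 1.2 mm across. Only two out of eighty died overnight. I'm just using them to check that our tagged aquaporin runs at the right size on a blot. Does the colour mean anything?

The lighter brown is almost certainly normal variation between frogs. Females differ in how much melanin they deposit in their oocytes, so healthy batches range from tan to nearly black, and the shade won't affect where your aquaporin runs.

Even pigment, a sharp boundary, firmness and 78 of 80 surviving all point to a good batch, and 1.2 mm is fully grown. The ones to discard are those that become mottled, go soft or leak, so go ahead and inject these as usual.

For the blot, include an uninjected control and spin out the yolk at low speed, since it distorts lanes. Warm the samples in loading buffer at 37°C for 15 to 30 minutes, because boiling can aggregate aquaporins.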